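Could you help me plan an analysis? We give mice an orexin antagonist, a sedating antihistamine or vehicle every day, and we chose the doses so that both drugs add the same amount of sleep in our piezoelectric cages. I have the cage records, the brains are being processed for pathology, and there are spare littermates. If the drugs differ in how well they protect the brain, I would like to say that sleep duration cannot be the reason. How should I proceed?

One of your drugs is a sedating antihistamine, and your cages infer sleep from stillness and regular breathing. A sedated mouse can show both while awake, so that group may have gained less sleep than you think. Because the error depends on the drug, neither vehicle subtraction nor larger groups will remove it.

Record EEG/EMG alongside piezo in the littermates under all three treatments, using your doses and dosing time. If each mouse receives every treatment, balance the order and allow washout. Score wake, NREM and REM hourly, and summarize light and dark phases separately.

For each treatment and phase, calculate bias as piezo sleep minus EEG sleep. The true gain is the piezo gain minus (drug bias − vehicle bias). Then compare the drugs directly on EEG total and NREM sleep. Accept the match only if the confidence intervals exclude differences that are substantial relative to the gain, and otherwise adjust the doses using EEG.

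Until then, duration remains a possible explanation for any difference in pathology.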